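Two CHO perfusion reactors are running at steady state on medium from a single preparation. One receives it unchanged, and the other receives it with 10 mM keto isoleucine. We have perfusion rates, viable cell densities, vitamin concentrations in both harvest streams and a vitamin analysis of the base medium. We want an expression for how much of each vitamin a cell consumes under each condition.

A vitamin entering the reactor flows out, enters cells or reacts. With perfusion rate D, viable cell density Xv and chemical loss rate per volume L, steady state requires D × Cin = D × Cout + q × Xv + L. Uptake is therefore:

q = [D × (Cin − Cout) − L]/Xv.

Cin is what survives mixing and storage. Keto isoleucine can deplete riboflavin in fresh medium, perhaps by more than half at 10 mM, whereas thiamine stays essentially unchanged despite forming adducts when warm. Substituting the base concentration for Cin adds a false uptake of D × (Cbase − Cin)/Xv. If, hypothetically, Cbase is 100, Cin is 40 and Cout is 25, with L negligible, you credit cells with 75 units when they took 15.

So measure riboflavin in each finished feed, fresh and during use, with a labeled internal standard. Estimate L from cell-free medium under reactor conditions. The size of the loss rests on thin, semi-quantitative evidence and cannot replace these measurements. If the feeds differ, restore riboflavin before attributing any metabolic change to the keto acid.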